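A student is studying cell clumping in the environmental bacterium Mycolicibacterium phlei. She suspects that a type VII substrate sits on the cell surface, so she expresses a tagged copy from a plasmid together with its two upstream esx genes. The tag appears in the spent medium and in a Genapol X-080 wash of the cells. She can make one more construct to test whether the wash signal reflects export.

Question 1. Why might mutating the secretion motif mislead her?

The mutation can prevent release while leaving the wash band undiminished, so she might dismiss exported protein as background.

Question 2. What should she build?

She should remove both esx genes, retaining the promoter and the substrate's ribosome-binding site, coding region, motif and tag. This can abolish both signals.

Question 3. When can she trust it?

Evidence across substrates is limited, so her blots must show ample substrate in cells and none in wash or medium, with native surface proteins still extracted.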